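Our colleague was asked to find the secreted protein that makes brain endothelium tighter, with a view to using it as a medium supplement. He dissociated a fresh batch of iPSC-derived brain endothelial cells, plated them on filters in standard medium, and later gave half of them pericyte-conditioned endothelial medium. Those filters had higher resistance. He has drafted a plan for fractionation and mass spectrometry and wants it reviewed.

Resistance in these monolayers partly reflects how well the cells tolerated replating. Without ROCK inhibitor it can be roughly halved, and pericyte-conditioned medium can restore it. He may therefore end up purifying something that only relieves plating stress.

Before fractionating, he should include 10 µM Y-27632 for the first 24 hours, fresh cells notwithstanding, remove it, and then apply conditioned or unconditioned medium. Since lines may differ, he should run his original procedure alongside. The search for a tightening factor is warranted if conditioned medium still outperforms a high, stable, inhibitor-treated control.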